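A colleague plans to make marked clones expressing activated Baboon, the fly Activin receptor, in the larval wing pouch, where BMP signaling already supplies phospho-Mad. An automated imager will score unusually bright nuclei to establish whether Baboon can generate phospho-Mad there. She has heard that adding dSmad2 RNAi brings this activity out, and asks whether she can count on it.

In this tissue, she can. Without the RNAi, activated Baboon erases the existing signal, perhaps by tying up a shared partner, and an imager seeking bright nuclei misses the inhibition. With it, phospho-Mad is strong throughout the expressing cells. She should first score dimming at the gradient's peak, comparing clone-to-neighbor ratios with those of driver-only clones. Next she should test dSmad2 RNAi with and without Baboon, then repeat the combination with the BMP receptor Thickveins knocked down, where Baboon's own signal persists. Approve the plan once it includes these comparisons.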